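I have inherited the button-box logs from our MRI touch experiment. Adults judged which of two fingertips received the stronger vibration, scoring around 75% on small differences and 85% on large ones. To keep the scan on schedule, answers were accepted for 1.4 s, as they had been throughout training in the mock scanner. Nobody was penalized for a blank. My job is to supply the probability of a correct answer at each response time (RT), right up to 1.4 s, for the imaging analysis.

My instinct is to fit an ordinary diffusion model and discard whatever runs past 1.4 s. But that treats the window as something only we knew about. These people rehearsed it, and may have learned to settle for less and less evidence as it closes. If so, their last presses are close to coin flips, even for large differences, and my model's plateau could be about 20 points too generous. I should expect an early peak and then two curves converging gradually on 50%.

What would convince me? First I need the blanks, counted per person and vibration difference.

Then I'll fit trial-level accuracy as logit(p) = b0 + b1·min(RT − a, 0) + b2·max(RT − a, 0). Holding b1 ≥ 0 takes care of hasty guesses, and I'll pick a from a grid by minimum squared error. Plugging in 1.4 s gives each person's endpoint, from which I get a group confidence interval. Averaging the slowest presses would blend in earlier ones and flatter the result.

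A downward slope won't settle it, since drift varying across trials does that too. Yet variability alone can't get near chance without leaving lots of blanks. I need the steep drop, the near-chance finish and hardly any blanks all at once.

Next I'll fit two models, both with drift variability. One keeps fixed bounds, and the other adds an identical rising urgency signal to each accumulator. I'll estimate its offset and shape, as I have no reason to assume optimal timing. BIC will hardly notice the few late presses, so I'll also see which model reproduces their accuracy and the blanks.

I shouldn't oversell this. The evidence concerns visual motion and is mixed across labs. Because I'm partly extrapolating, I'll look for a smooth RT tail and make sure my regression doesn't drag simulated fixed-bound data to chance. Our window is familiar and over a second, but if people often missed it or always finished long before it, I'll drop the 50% expectation.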